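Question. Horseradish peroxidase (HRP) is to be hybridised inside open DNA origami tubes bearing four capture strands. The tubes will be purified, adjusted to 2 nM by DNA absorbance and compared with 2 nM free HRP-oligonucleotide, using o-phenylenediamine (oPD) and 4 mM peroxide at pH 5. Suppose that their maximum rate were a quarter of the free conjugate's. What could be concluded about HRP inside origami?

Model answer. The two rates have different denominators, one being per carrier and the other per catalyst. A rate per carrier is the product of how many catalysts it holds and how fast each works, and cannot separate them.

Absorbance includes empty tubes, so any vacancies make the enzyme look slower than it is. Full tubes at quarter speed would give this result, but so would normal enzyme in one tube out of four. Restricted diffusion and lower local pH are possible contributors, but remain hypotheses.

Nor would the result extend to origami generally, because findings vary between laboratories. Open tubes at pH 5 can be about fivefold less active with oPD, and worse with tetramethylbenzidine, whereas HRP in well-filled closed cages can turn over ABTS 9–10 times faster than free enzyme at pH 7.5. The deciding variable is unknown.

We could conclude only that this preparation has a relative activity of 0.25 per origami in this assay, so that about 8 nM should match the reference. Before fixing that quantity, confirm the ratio from blank-corrected initial slopes across independent loadings. Match pH, salts and solvent, add non-capturing origami to the free reference, and check for carry-over using mock-loaded tubes without capture strands. Measure again for any new substrate, buffer or design.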